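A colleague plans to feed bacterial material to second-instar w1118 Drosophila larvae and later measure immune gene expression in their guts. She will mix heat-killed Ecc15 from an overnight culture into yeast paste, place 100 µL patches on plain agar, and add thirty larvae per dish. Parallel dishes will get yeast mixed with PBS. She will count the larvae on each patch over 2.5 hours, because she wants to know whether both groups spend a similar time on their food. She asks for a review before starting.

Counts of larvae leaving Ecc15 food depend on two things together, namely living bacteria and a nutrient plate. With live, stationary-phase cells, second-instar larvae rapidly leave contaminated yeast on LB or apple agar and stay on it on plain agar. Anyone testing avoidance of a live culture on plain plates would therefore miss the response.

The cells in this plan are heat-killed. Dead Ecc15 prompts no escape even on LB, so the plain agar is concealing nothing, and a nutrient plate would reveal nothing more. If her larvae stay on the patches, she can take that at face value. The work needs only the ordinary care of a feeding experiment.

1. Prepare one suspension of killed cells for all the treated dishes, recording its density before heating, so that the dose is consistent.
2. Mix a fixed volume into a weighed amount of yeast. Give the control yeast the same volume of PBS, so that the two pastes are equally wet.
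3. Place one 100 µL patch in the center of each plain agar dish, using dishes poured on the same day.
4. Transfer thirty larvae of matched age gently onto each patch. Alternate treated and control dishes, so that neither group always starts first.
5. Keep all dishes at the same temperature and lighting, and count larvae on and off the food every 30 minutes for 2.5 hours.
6. Calculate the fraction on the patch for each dish, and compare the groups with dishes as the replicates. Then collect the larvae for dissection after equal exposure times.

She should expect both groups to remain largely on their food, and her report should describe this as the behavior of larvae offered heat-killed cells. There is no reason to add LB dishes. I recommend that she run the plan as written, on plain agar.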